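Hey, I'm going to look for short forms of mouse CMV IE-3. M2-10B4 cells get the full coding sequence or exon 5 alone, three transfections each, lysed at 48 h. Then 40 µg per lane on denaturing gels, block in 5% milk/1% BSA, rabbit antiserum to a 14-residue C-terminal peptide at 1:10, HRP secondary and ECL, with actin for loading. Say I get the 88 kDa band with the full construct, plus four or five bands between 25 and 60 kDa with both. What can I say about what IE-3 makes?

Let's start with what lets us read a Western band as a particular protein. We normally rely on a well-diluted antibody known to see little else in that lysate. Here we have antiserum at 1:10, roughly 1 mg/mL of total rabbit IgG and about a hundred times a typical working concentration, on 40 µg of mouse protein. Most of that IgG isn't directed at our peptide, and even the fraction that is may recognise short motifs in other proteins. Weak cross-reactions can easily give four or five bands with ECL under these conditions, despite the blocking.

Now let's draw the lanes. Real C-terminal products made from within exon 5 would appear with both constructs. But so would host proteins, because both lanes contain M2-10B4 lysate. We have no lane without IE-3, and neither actin nor repeat transfections separates those explanations. The 88 kDa band is different, since it has the expected size and depends on the full construct, so the other lane serves as its control.

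Even if some small bands depend on IE-3, we have a second ambiguity. Cleavage in the cell or lysate can leave C-terminal fragments that look just like products of internal initiation. That is quite plausible after 48 hours of overexpression.

So we can say that the full construct makes full-length IE-3, but we can't yet say that IE-3 makes short forms. I'd expect at least some shared bands to be background, and only a test will tell us which. Let's run empty-vector lysate on the same blot, titrate the serum, and ideally confirm with a C-terminal tag. Peptide competition alone won't settle it, because it also removes cross-reactions of the anti-peptide antibodies. Bands absent from the empty-vector lane become candidates, which we can test by lysing directly in hot SDS, mutating internal start codons and looking in infected cells.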